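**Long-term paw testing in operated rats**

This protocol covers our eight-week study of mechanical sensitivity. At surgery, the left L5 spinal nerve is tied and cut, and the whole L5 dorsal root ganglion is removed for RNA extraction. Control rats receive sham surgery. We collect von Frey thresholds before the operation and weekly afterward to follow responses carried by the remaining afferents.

When the ganglion stays in place, rat L5 axons can skirt the ligature as a faint, translucent strand, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. Late responses then cannot be credited solely to spared fibers without testing or cutting that route. Here the ganglion is removed, so no L5 sensory cell bodies remain to regrow axons, and ordinary testing is sufficient.

1. Let each rat settle on the mesh before testing, because exploration can be mistaken for withdrawal.
2. Probe one consistent site in L4 territory, because dermatomes overlap and moving the probe changes the fibers sampled.
3. Keep the filaments and scoring rule constant, and conceal group assignments, to limit drift and bias.
4. Compare changes from baseline with those in shams using a repeated-measures analysis, because weekly values from one rat are related.
5. Attribute the evoked input to spared afferents throughout the eight weeks. Tracing or re-cutting L5 is unnecessary, because its sensory neurons are gone.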